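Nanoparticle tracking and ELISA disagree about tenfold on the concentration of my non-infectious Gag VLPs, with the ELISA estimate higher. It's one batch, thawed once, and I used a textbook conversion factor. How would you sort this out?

I'd first check how much of the p24 is actually in particles. ELISA counts soluble Gag and fragments along with intact VLPs, and the conversion treats it all as assembled. A tenfold gap often comes from two or three smaller biases multiplying, which I'd consider in this order.

- Non-particle Gag is likeliest, especially in crude or thawed material. Run an aliquot over a size-exclusion column, or pellet it through 20% sucrose at 100,000 g for two hours, and assay the input and every fraction after detergent lysis. If most p24 elutes late or stays on top, use only the particle fraction for your estimate.
- Tracking may be undercounting. Dim particles get missed and aggregates count as one. Expect a main peak around 120 to 160 nm, with a large tail suggesting clumping. Run three dilutions in filtered PBS, aiming for 20 to 100 particles per frame on a NanoSight, and check that the counts scale. Beads of known concentration test the instrument, though polystyrene is brighter than VLPs.
- The conversion may not fit. The usual 10,000 particles per pg of p24 assumes about 2,500 Gag per particle. Real numbers vary, but that explains perhaps twofold. Recheck the units and dilution factors too, since a slip can give exactly tenfold.
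- The ELISA may be biased. Kits calibrated on mature p24 can respond differently to uncleaved Gag, although they usually read low. Check that two or three dilutions agree.

The quickest decisive experiment is to run both assays on the same size-exclusion particle peak. If the gap closes, free Gag was responsible. If it persists, compare fresh and thawed material for damage, and get an independent estimate by resistive pulse sensing or electron microscopy with counting beads.

I'd be satisfied with agreement within two- to threefold, bearing in mind that tracking also counts extracellular vesicles. Meanwhile, report p24 in ng/mL and particles per mL separately, and use one measure consistently to compare batches.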